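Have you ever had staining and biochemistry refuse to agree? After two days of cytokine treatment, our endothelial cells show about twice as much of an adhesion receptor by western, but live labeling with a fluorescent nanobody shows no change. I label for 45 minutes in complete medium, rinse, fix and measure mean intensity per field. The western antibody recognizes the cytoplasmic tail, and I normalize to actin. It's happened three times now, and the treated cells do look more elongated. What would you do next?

These assays often disagree, and both may be right, because the western measures total receptor while the nanobody sees only what it can reach. I'd next label on ice and measure by flow cytometry, which removes both uptake during labeling and the effect of cell shape.

Titrate the nanobody on treated cells to find saturation, label for 45 to 60 minutes on ice, and lift without trypsin. Compare median fluorescence in live single cells, with an irrelevant nanobody or knockdown for background. Stain a fixed, permeabilized aliquot with the tail antibody to get total receptor per cell.

These are the explanations I'd consider, likeliest first:

- The imaging is hiding a real increase. Elongated cells may be larger and fewer, so receptor per cell can rise while the field mean stays flat. Warm labeling also mixes binding with uptake, and too little nanobody can cap the signal. If flow shows the increase, switch to cold, saturating labeling and integrated intensity per cell.
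- The extra receptor is inside the cell. Total staining will rise while surface staining stays flat, and confocal imaging with the tail antibody should show where it sits.
- The extra receptor lacks an accessible epitope. Cytokines promote shedding of many adhesion receptors, leaving a tail your western antibody still detects. Check that the band you quantified is full length, and look for ectodomain in the medium. Ligand binding or tight packing at junctions could also mask the epitope.
- Actin is a misleading reference, since these cells are remodeling their cytoskeleton. Renormalize to a total protein stain and check that the bands aren't saturated.

You can start today by counting cells in your existing images and recalculating background-subtracted signal per cell.

If it's still unresolved, do surface biotinylation on ice and blot the pulldown with the tail antibody. A doubled surface band means the nanobody is missing receptor, while an unchanged band with doubled input points to an intracellular pool.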